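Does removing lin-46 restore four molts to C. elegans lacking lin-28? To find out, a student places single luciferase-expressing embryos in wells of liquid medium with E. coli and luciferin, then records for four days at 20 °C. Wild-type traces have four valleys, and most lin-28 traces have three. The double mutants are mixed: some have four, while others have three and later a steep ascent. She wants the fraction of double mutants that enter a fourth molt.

Recover double mutants from their wells soon after the ascent and examine their heads, using a fresh run if needed. The need for this follows from how a molt becomes a signal.

A feeding larva takes in luciferin and glows. During a molt, intake stops and a valley forms. However, when the pharyngeal cuticle fails to shed, an ascent can replace that valley. Vulval bursting also adds light, so calling every ascent a burst can blame the wrong organ, exaggerate immediate death and erase a molt. In this genotype, that could misclassify roughly half the animals.

Position supplies the first clue. Group records by normal valleys, clean cessation, ascents replacing valleys, ascents after completed valleys, and partial valleys. Replacement points toward shedding failure, an ascent after the last molt toward bursting, and a partial valley toward a possibly aberrant molt. Because mutant stages stretch, assign molt numbers by order within the record.

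Anatomy must then confirm the clue. These mutants appear normal on agar, so only animals from the wells, each paired with its record, will serve. Include double mutants with four valleys. Under differential interference contrast, shedding failure shows as old cuticle joined through the mouth plug, sometimes with the pharynx partly pulled out. Bursting shows as tissue outside the vulva. Late embryos inside argue against prompt death, although starvation alone could explain their retention. This inspection matters because the association rests on endpoint images and the source of the extra light is unknown.

It follows that the fraction entering molt four is (animals completing it + animals with confirmed fourth-molt failure) / animals scored. Report both terms and the culture conditions. A defective fourth molt represents partial suppression.

Finally, true bursting cuts observation short and gives only a lower bound. To expose further molts, prevent vulva formation with cdk-1 RNAi and run an empty-vector control alongside.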